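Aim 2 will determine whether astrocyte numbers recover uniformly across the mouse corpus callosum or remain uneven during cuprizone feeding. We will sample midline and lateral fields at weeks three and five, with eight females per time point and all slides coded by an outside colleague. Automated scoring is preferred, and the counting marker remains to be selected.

Observer bias is the customary objection, but the coded slides answer it.

My concern is that one marker will have to represent a cell class in two places. Recognition depends on a feature that some members may lack, so a change of type can read as a shortage. In sugar biology, the probe antithrombin binds only some 3-O-sulfated motifs of heparan sulfate, and its signal can vanish while most of that modification remains.

Automation will draw you towards S100B, which fills the nucleus. It labels nearly all GFAP-positive cells at the demyelinating midline, yet laterally it can miss around a third, on the limited evidence available. You could therefore report unevenness that the stain created.

Please select the marker by coverage in each subregion, and only then consider segmentation. I would specify GFAP for the demyelinated lateral fields and include it at the midline for comparison. Co-stain spare sections from both weeks for GFAP, S100B, SOX10 and DAPI, and verify that its coverage of labelled, SOX10-negative cells is high and similar throughout. Analyse the two positions separately, and confirm any difference with locally validated ALDH1L1.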